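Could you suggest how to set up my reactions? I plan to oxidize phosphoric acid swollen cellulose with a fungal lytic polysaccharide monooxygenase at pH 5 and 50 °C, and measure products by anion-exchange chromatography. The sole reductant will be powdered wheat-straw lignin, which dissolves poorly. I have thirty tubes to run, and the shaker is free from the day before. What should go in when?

That spare day catches my eye, because it invites you to leave ingredients standing together. A preparatory step can host reactions of its own, and you then assay whatever survives. Mass spectrometrists meet this when they leave a protease unfolding for hours to make a control. It can cut itself meanwhile, possibly because molecules still active attack unfolded ones.

Your equivalent would be presoaking lignin with cellulose. It sounds helpful, since small dissolved phenolics seem to relay the electrons, yet a day at 50 °C can reduce the oxidized sugar you get, without anything being poured off. Your lignin would look weaker than it is. The cause hasn't been identified, the evidence is thin, and other groups' results are mixed.

Add fresh lignin, cellulose and enzyme in a single session. Use 10 mg/mL lignin, 2% cellulose and 25 mg enzyme per gram of cellulose, then shake for 24 hours. Weigh ahead if you like, but keep the powder dry and unwashed, and make the gap between wetting and enzyme short and equal throughout. To see whether your materials are sensitive, presoak three extra tubes and compare their blank-corrected peaks with fresh ones after equal time with enzyme.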